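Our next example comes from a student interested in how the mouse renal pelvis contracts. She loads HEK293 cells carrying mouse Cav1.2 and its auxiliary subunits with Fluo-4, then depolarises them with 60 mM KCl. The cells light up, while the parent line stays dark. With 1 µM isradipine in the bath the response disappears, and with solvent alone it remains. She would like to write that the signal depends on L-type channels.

Can she? Think about when such a claim gets us into trouble. In the intact pelvis, several kinds of calcium channel are present together. Isradipine may silence waves there partly by inhibiting T-type channels, while nicardipine may spare them because Cav1.3 is harder to block than Cav1.2. For that tissue, you would need several dihydropyridines over a range of concentrations, with a selective T-type blocker beside them.

Now look at what is in her dish. The parent cells do not respond to potassium, so the response comes from the one channel that was put in. There is no T-type contribution for isradipine to remove, and no Cav1.3 contribution to escape it. Extra blockers would have nothing to distinguish.

So she analyses the experiment in the ordinary way. She subtracts background, divides the peak rise in fluorescence by the resting value, and compares drug with solvent across independent cultures. One blocker is enough here, and she can write her sentence: the evoked signal depends on the L-type channel Cav1.2.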